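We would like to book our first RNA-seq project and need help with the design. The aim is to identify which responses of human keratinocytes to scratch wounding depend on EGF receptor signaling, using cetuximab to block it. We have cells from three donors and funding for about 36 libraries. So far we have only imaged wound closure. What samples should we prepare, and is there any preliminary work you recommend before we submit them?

I would prepare scratched and unscratched cultures, each with cetuximab or human IgG1 control, at three times from all three donors, giving 36 libraries. The wounding by cetuximab interaction, with donor as a blocking factor, identifies wound responses that depend on EGFR.

First, run a qPCR pilot in one donor at 1, 3, 6, 12 and 24 hours, measuring EGR1, DUSP6, HBEGF and MMP1 to choose your times. My starting guess is 2, 6 and 24 hours. Also confirm that cetuximab, starting at about 10 µg/ml from two hours before scratching, reduces phospho-ERK at 15 to 30 minutes and slows closure. Some genes may need so little signal that they stay fully induced even as phospho-ERK falls. So titrate cetuximab against an EGF dose that just fully induces your pilot genes, and choose a nontoxic concentration that returns them to near baseline. Other genes unchanged by cetuximab may still depend on EGFR, so check them the same way before calling them independent.

Remove EGF and pituitary extract overnight, since they can mask the response. Scratch a dense, reproducible grid, because a single scratch leaves most cells unaffected. Wash all wells identically and replace the antibody. If the pilot signal is weak, increase scratch density. If it is variable, pool two or three wells per sample.

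One confluent well of a six-well plate normally yields enough RNA. Aim for 500 ng, DNase treated, with RIN above 8, for stranded poly(A) libraries at 25 to 30 million reads each. Process each donor's conditions together, and freeze spare lysates so that a failed extraction doesn't leave a gap.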